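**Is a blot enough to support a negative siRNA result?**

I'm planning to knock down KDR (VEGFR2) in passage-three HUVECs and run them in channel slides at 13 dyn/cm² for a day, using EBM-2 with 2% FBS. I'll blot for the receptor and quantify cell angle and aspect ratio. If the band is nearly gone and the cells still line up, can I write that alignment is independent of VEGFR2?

No, because normal alignment is what successful VEGFR2 knockdown gives in EBM-2. Shear those cells in M199 and both alignment and elongation are suppressed. You don't need extra serum or growth supplement to see it. The basal medium makes the difference, although the responsible ingredient hasn't been identified.

Split one donor's control and knockdown cells between the two media, keeping 2% FBS and your shear setting throughout. Blot in each, and test whether the siRNA effect differs. Describe a difference as medium-dependent, and do your VEGFR2 follow-up in M199.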